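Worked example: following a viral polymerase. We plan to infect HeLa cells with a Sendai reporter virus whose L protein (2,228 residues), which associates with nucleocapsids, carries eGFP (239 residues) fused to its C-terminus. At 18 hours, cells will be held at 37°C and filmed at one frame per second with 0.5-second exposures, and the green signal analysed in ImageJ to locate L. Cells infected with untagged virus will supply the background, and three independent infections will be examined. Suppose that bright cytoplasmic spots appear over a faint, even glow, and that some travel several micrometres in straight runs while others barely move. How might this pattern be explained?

The spots are most likely viral nucleocapsids, singly or in clusters, carrying tagged polymerase. Those making straight runs are being actively transported, probably along microtubules, while the nearly stationary ones are paused, tethered or held in larger assemblies.

L binds nucleocapsids through its partner P, so many fluorescent molecules gather in one place and stand out. Unbound L, together with the autofluorescence measured in the untagged infection, accounts for the faint glow. Could the green signal be eGFP that has been cleaved from L? Free eGFP spreads evenly through the cell, so it might add to the glow, but it would not produce bright, travelling spots.

Diffusion makes particles of this size wander irregularly, whereas straight runs over several micrometres point to motors on a track. At typical motor speeds of roughly a micrometre per second, such runs span several frames and are resolvable at this imaging rate. Tracking the spots in ImageJ will give speeds, run lengths and pause times for each of the three infections.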